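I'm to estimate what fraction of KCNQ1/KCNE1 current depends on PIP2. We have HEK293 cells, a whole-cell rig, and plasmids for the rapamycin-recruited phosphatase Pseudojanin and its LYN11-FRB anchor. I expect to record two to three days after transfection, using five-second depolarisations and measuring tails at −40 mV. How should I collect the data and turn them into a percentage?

A percentage needs an unaffected reference, and the handiest one would come from cells that already contain the perturbing agent. An influence that is nominally suspended often carries on at a lower level and gets built into the measurement. I'm reminded of reaching experiments in which people are asked to stop compensating deliberately for a skewed cursor. They probably don't stop entirely, and the leftover effort is scored as unconscious learning.

Leaving out rapamycin is my version of that request. The drug controls where Pseudojanin gathers, but the enzyme is catalytically competent all along. If I call the initial current 100%, I omit whatever has already gone and risk understating the dependence.

With the anchor present, that prior loss can be nearly the whole KCNQ1/KCNE1 current. Reports disagree, so I need to establish its size here. I'll use dead Pseudojanin plus anchor as my reference, checking it against channel-only cells. For each group I'll pick 10–25 cells by fluorescence alone, record without rapamycin two minutes after break-in, and divide by capacitance. Basal inhibition at each voltage is 1 − (mean active density / mean dead density). Only if that is negligible will I let the within-cell rapamycin response stand for the whole current. Otherwise I'll report both.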